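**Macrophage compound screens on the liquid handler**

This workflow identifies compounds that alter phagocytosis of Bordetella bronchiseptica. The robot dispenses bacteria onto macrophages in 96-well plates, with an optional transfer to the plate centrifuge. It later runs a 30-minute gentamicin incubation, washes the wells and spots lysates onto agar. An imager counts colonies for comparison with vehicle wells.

1. Program 1 mg/mL gentamicin provisionally. The tenfold lower enteric dose may leave external survivors that swamp an internal signal of just 0.01% of input.
2. Validate each strain, because that setting has limited support. Treat full, cell-free inocula with 0.25–2 mg/mL for 30 minutes at 37 °C, then wash.
3. Plate these samples whole, since spots miss rare survivors. Save the lowest dose that repeatedly gives no colonies.
4. Bypass the centrifuge for cytotoxic strains. Spinning hastens macrophage damage, letting the drug kill internalized bacteria.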